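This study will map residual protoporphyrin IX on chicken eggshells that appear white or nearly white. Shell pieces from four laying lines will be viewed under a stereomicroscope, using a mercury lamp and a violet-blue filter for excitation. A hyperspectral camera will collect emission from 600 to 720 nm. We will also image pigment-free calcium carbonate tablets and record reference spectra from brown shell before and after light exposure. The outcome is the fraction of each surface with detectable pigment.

Spectral model. Each pixel will be described by nonnegative amounts of the shell porphyrin and photoproduct references, with their backgrounds removed, plus b₀ + b₁(λ − 660)/60. Neither b₀ nor b₁ will be bounded. Pale shell reflects strongly, so lamp light passing the filter could overwhelm the declining autofluorescence and produce an upward slope. A model confined to falling backgrounds would misfit those pixels and could miss traces of pigment.

Scoring. We will estimate coefficient covariance as s²(AᵀA)⁻¹, with A containing the model components and s² denoting the pixel's residual variance. Pigment will be scored as present where its amplitude is greater than its 99.99% confidence half-width. No common intensity threshold will be used.

Verification. Experience with this model comes from tissue and phantoms, so its suitability for shell must be checked. We will examine residuals from the tablets and from glints, introducing curvature or a measured leakage spectrum only if systematic features persist. We will also add known porphyrin signals to blank spectra and refit them to assess recovery. Amplitudes will not be reported as concentrations without separate calibration.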